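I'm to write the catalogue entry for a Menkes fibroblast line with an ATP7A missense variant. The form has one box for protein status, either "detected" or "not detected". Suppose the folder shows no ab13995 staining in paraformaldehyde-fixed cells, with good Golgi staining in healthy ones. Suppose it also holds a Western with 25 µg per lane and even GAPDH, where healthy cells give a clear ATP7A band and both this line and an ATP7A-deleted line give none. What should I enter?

I should enter "not detected". The time to hesitate over a dark missense line is when microscopy is the only evidence about its protein, because some of those lines turn out to have an ordinary ATP7A band. In that case I'd be at risk of cataloguing cells as empty when they weren't.

Here the folder already answers that question. The healthy lane shows that the antibody and transfer worked. The deleted lane shows what absence looks like on this membrane, and the patient's lane matches it. GAPDH is even, so I'm not looking at an underloaded sample. The stain and the blot agree, and I have no reason to order another experiment.

The box asks only for protein status, so I don't need to work out why the protein is missing in order to fill it in. I'll attach the micrographs and the blot, tick "not detected", and send the entry off with the description "ATP7A not detectable by immunofluorescence or Western blot".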